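An E. coli colony can look barely slimy while its cells make plenty of capsule. Sliminess probably depends on releasing the polymer, so ranking strains by eye shortchanges those that keep it anchored to their surface.

A fission yeast culture can look healthy while a nuclease cuts nearly every cell's DNA. If the break is near a dispensable chromosome end, cells rebuild an end and survive. Both readouts overlook real activity, apparently because a further event doesn't follow.

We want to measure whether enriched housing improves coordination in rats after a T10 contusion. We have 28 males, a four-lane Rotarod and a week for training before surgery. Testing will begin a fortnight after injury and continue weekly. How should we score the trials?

Ask what must happen, besides coordination, for time to accumulate. Whenever a further event is necessary, its absence masquerades as lack of function. That event is probably release for capsule, and it is death for cutting. Here it is making an effort, which perhaps a third to a half of trained, injured rats won't do. Giving them zeros would add noise and understate any benefit.

Score two things, then: whether the rat tried, and how long it lasted. Before starting, define trying as forepaw grasp with effort, judged blind. An unsuccessful attempt earns zero. A rat that jumps or won't grasp gets a health check, rest and two retries, then a blank. Prespecify that you will average attempted trials, report refusals by group and week, and rerun the analysis with refusals as zeros.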